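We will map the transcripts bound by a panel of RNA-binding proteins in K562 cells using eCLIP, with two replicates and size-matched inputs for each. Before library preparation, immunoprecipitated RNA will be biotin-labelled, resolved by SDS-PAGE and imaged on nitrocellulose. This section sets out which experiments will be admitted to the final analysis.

Counting all membrane signal as crosslinked RNA is customary, but on some nitrocellulose, including low-contaminant stock, unirradiated immunoprecipitates yield about a tenth as much. For each protein, we will therefore compare equal cell amounts, with and without UV, in the excised region of our chosen membrane. Above roughly one fifth, an unvalidated guide, we will add libraries on a lower-background product and look for replicate-level agreement in enrichments and peaks. Because input-normalized enrichments generally hold across membranes, experiments showing that agreement, or only a faint control beside clear crosslinked signal, will be admitted.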